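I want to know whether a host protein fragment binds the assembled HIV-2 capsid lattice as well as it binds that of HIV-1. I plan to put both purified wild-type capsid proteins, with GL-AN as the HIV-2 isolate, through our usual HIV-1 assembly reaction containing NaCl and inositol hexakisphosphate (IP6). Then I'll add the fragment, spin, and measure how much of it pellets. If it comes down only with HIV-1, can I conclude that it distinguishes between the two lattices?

A quick reading would report selective binding when the HIV-2 tube might contain no lattice to bind. Even with IP6, GL-AN capsid protein assembles little or not at all in NaCl, and a perfectly good binder would then stay in the supernatant. In about 1 M glutamate with IP6, the same protein starts assembling within minutes. Not every lab gets the same results, so I'll establish what my batch does first.

1. I'll split one HIV-2 preparation among 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. All three will contain 200 µM protein, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, and spend one hour at 37 °C.

2. I'll follow absorbance at 350 nm and inspect each product by electron microscopy, since aggregates also scatter light and pellet.

3. If only glutamate gives particles, I'll switch. If 3 M NaCl does too, chloride works at higher concentration. If both 1 M salts give similar speeds and shapes, I can keep NaCl. If nothing assembles, I'll examine the preparation and the recipe's suitability before attempting any binding.

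4. Assuming I switch, I'll make the binding substrate in 1 M potassium glutamate with everything else unchanged. I'll hold the pH at 7.0 for cones and tubes, because lower values give mostly spheres.

5. I'll assemble HIV-1 protein in that same mixture, so that binding is compared in one buffer. I expect mostly cones from HIV-1 and a wider mix from HIV-2, and I'll record the shapes alongside the binding data.

6. I'll spin the fragment alone to check that it stays soluble, and confirm that it still binds HIV-1 particles in this much salt. Then I'll run pellets and supernatants on a gel and normalize bound fragment to pelleted capsid protein.

My original plan can't support the claim. I'll compare binding once I have seen ordered particles from both proteins.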